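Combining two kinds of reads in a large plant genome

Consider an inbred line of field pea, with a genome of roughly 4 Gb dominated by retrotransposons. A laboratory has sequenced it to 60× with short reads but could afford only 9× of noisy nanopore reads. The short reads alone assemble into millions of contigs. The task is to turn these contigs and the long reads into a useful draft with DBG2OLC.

The first job is to discard contigs, often most of them. DBG2OLC treats contigs as anchors, inferring that long reads overlap when they share them. A collapsed retrotransposon matches reads from all over the genome and suggests false overlaps. Shallow contigs are frequently erroneous, and very short ones offer few informative k-mers. The complete set can therefore yield a smaller, more broken assembly than a selected subset.

Draw a scatter plot of depth against length for the unscaffolded contigs. The long ones gather at single-copy depth. Read this value from the plot, since trimming and k-mer counting put it below nominal coverage. If it is 32, begin by keeping depths of 16 to 48 and lengths over about 300 bp. With heterozygous material, also try a lower floor, because half-depth contigs may be real.

Do not relax the limits merely because two-fifths of the bases disappear. That sequence can return through the long reads. The typical benefit is not established, so assemble the full set with identical settings, compare N50 and total length, and check BUSCO recovery and read mapping.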